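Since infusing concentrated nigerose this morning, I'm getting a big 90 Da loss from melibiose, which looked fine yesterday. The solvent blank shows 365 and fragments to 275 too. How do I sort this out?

That's almost certainly nigerose carryover. It shares melibiose's sodiated mass of 365, and its 3-linkage gives the strong 90 Da loss you're also seeing in the blank.

- Swap the syringe and infusion tubing, or flush them thoroughly with water, then 50% methanol. Sugars dissolve poorly in neat acetonitrile.
- Run fresh solvent from a new vial, in case the blank itself is contaminated.
- If 275 persists, flush or replace the emitter, then clean the source inlet once it has cooled.

When the blank's absolute 275 intensity is below about 1% of your usual melibiose fragment signal, run a fresh melibiose dilution with yesterday's settings. The 60 Da loss at 305 should dominate again. Keeping standards around 1 to 10 µM, with blanks between them, should help prevent a repeat.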